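When does finding something in a sample show that it reached the place you care about?

Bacteria cultured from a mashed lymph node need not have entered its immune tissue. Some lodge in the outer capsule and attached vessels, which trimming is unlikely to remove completely. Stained sections are needed to locate them.

Protein in the fluid from gently opened, centrifuged cells need not have been free in the cytosol. Tiny vesicles stay suspended at moderate speeds, and their enclosed cargo swells the total until a harder spin removes them.

Both assays credit a compartment with the contents of the one next door.

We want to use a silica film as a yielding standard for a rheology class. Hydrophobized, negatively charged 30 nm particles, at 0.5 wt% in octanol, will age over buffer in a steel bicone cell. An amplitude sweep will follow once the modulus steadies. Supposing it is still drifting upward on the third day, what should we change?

The torque, too, has two possible sources.

| Assay | Intended target | Also counted |
|---|---|---|
| Node culture | Bacteria in immune tissue | Bacteria around it |
| Fractionation | Free protein | Vesicle cargo |
| Bicone | Adsorbed silica | Silica lying on top |

Negative particles can be repelled by the interface and still accumulate above it, probably because water absorbed by the octanol aggregates them. The modulus would keep growing, and the class would be measuring how a sediment yields.

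Since this interface cannot be sectioned or spun clean, the checks must be separate experiments. Do not rely on presaturation, which may bring aggregation forward. Compare dry, partly wet and saturated dispersions, and a dry one over buffer, for three days in steel vessels at the same depth. Record haze and supernatant concentration. If wetter oil settles faster, begin with dried oil and sweep before appreciable deposition. Check adsorption by pendant drop tension against a blank, including positively charged silica, which should lower it promptly and may make the better standard.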